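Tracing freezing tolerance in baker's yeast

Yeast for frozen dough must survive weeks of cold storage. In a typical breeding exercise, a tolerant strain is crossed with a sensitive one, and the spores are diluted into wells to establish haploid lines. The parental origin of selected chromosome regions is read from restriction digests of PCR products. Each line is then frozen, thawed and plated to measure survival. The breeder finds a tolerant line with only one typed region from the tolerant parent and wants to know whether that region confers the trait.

A banding pattern cannot establish that a culture contains one genotype. Spores stick together, so a well may have several founders, and unequal amplification or a faint band can conceal the second allele. Digests also reveal nothing about mutations outside their recognition sites. The essential precautions are to sequence the culture that was tested and to repeat the test on newly purified clones.

Begin with the same culture that supplied the freezing assay. Sequence it, preferably across the genome, together with the parents actually used in the cross. Examine the raw reads wherever the parents differ. In a haploid line, both alleles at several neighbouring sites suggest a mixture. One clean region does not clear the others, because sibling spores share many regions.

Next, genotype known blends of the parents to find the smallest minority detectable at each marker. Sanger traces generally require about 15–25%.

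Then calculate the share of tolerant cells that would account for the result: f = (observed − low)/(high − low). Low and high are the parental surviving fractions on a linear scale, and observed is the lower confidence bound for the line. Exclude mixture only when f is clearly above the detection limit. A culture with one tolerant cell in five falls only about 0.7 log10 below the tolerant parent. If survivors regrow before measurement, much rarer cells can dominate and the formula no longer applies.

Streak the line for single colonies, and genotype and freeze several separately. Differences among them point to a mixed original culture.

Finally, list mutations absent from the parents. Sister colonies share these, as well as untyped parental regions, so compare lines from independent crosses and lines with the reciprocal genotype. Remember that a variant in a parental stock can enter several crosses.

Accept the region when tolerance consistently accompanies it in verified clones. Before that, report it as implicated, with mixture and other genetic differences unexcluded. No general rate of mixed lines can be assumed, so let your own subclones show how well the isolation worked.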